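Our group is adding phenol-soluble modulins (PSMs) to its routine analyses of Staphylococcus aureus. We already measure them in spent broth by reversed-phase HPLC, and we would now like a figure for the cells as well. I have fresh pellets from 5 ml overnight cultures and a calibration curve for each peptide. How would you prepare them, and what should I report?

The natural first move is to open the cells with lysostaphin, extract with CHAPS and call the cleared liquid the total. Yet that tends to yield less PSM than CHAPS applied to unbroken cells. Adsorption to released lipids or proteins is a possible cause. Support for the effect is limited, so gauge it by treating two halves of a pellet side by side.

For routine work, strip the surface while leaving the cells intact. Give each pellet 10 minutes of vortexing in 300 µl of 6 M guanidine hydrochloride, followed by 5 minutes at about 20,000g. Evaporate the supernatant, take it up in 1 ml of 40% acetonitrile and centrifuge. Evaporate 800 µl of that, dissolve it in 300 µl of water, clarify and inject 100 µl. Dividing the mass found by 1.33 ml gives the amount per milliliter of culture.

Check for breakage on a gel, where the wash should have fewer bands than an equivalent lysate. Report "extractable surface PSM", and never subtract it from a lysate value to infer what was inside.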